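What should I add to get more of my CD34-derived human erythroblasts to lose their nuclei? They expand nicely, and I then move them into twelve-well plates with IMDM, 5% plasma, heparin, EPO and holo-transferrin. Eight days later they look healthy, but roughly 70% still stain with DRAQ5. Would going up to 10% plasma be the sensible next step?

Extra plasma is unlikely to fix this, because IMDM itself can remain limiting at 10%. Swap it for human plasma-like medium (HPLM), where you can hope for more cells, with upwards of half enucleated at eight days. Just add 500 µg/mL holo-transferrin, 3 U/mL EPO and either 2% human serum or 10 µg/mL low-density lipoprotein for cholesterol. Refresh on days 3 and 6.

Supporting data are sparse, so try both bases side by side on at least three donors, keeping everything else equal, and compare reticulocytes obtained per cell plated.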